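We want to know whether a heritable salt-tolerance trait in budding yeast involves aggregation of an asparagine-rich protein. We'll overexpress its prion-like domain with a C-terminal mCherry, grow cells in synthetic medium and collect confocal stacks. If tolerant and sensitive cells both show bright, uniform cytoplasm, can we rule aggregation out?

Best answer: You would be crediting all the signal to an intact source, and a signal that gets loose can erase the difference between two populations. In enzyme selections inside lipid vesicles, inactive genes get copied alongside active ones, probably because the enzyme's product leaks between vesicles.

The mechanism would differ here, but fluorescent scraps of your fusion could make both strains look alike, costing you a good candidate. That is only a suspicion for your protein. With Sup35NM-mCherry, however, known [PSI+] prion strains usually look diffuse, probably owing to soluble cleavage products, so uniform red doesn't establish [psi-].

Record your result as undetermined and repeat with GFP or TagRFP-T. Believe a negative only if that same construct shows foci in cells independently known to contain aggregates of your protein.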